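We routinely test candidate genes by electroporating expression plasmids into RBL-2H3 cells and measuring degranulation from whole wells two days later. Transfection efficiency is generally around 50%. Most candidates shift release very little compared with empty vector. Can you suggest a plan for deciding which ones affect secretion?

Enrich the transfectants before rejecting any candidate, because secretion from untransfected cells roughly halves each effect. You need not wait for stable lines. Use plasmids with a mammalian neomycin-resistance cassette, prepare at least double the cells, and let them recover for 24 hours. Then apply 0.6 mg/ml G418 until hour 48, treating the empty-vector control identically. Wash, and assay equal numbers of living cells alongside a known enhancer. Purity can approach 90%, exposing effects that were barely visible. The evidence comes from one laboratory, so verify enrichment with EGFP and flow cytometry.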